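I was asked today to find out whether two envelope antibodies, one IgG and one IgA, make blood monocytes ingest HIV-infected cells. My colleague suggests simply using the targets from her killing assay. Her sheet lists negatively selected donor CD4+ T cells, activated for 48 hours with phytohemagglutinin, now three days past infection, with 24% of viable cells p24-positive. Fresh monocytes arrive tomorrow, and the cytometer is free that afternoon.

Her targets are primary T cells, and that settles whether I can borrow them. Reusing killing-assay targets becomes risky when they are a large line such as CEM-NKr. Contact is enough to kill those cells, but monocytes may fail to engulf them, probably because of their size. Findings on that are mixed across labs, and anyone using the line should check it beside primary cells. Mine are already the small kind, their infection falls within the workable 10–40%, and tomorrow is day four. I will use them as offered.

1. I will label the monocytes with a tracking dye and confirm that they express CD89, which the IgA needs.
2. I will plate 30,000 targets per well and add each antibody across 0.05–1 µg/mL for 30 minutes at 37°C. Control wells get irrelevant IgG, irrelevant IgA, or no antibody.
3. Each well then receives 90,000 monocytes for three hours. Specific uptake may take two hours to appear, so an early blank would mean little. A few spare wells will provide a time course.
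4. I will wash the cells, stain surface CD3, fix, permeabilize, and stain p24.
5. At the cytometer, I will select dye-positive cells and place the p24 gate using the wells without antibody.
6. For every dose, I will calculate specific phagocytosis as the percentage of p24-positive monocytes with test antibody minus the percentage with its matched irrelevant antibody.
7. I will verify that positive monocytes lack surface CD3, since that would point to a T cell stuck outside. If we need to distinguish whole cells from virions or debris, I will image a sample.

I expect only a minority of monocytes to turn positive even with a good antibody. This first run will fix the dose and timing for the repeats, and I can tell my colleague to save me her cells.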